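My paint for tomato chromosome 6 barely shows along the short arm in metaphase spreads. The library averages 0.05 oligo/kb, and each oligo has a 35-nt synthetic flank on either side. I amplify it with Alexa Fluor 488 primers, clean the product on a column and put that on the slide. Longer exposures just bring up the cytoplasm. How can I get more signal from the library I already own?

Order four secondary oligos with Alexa Fluor 488 at both ends: the two flank sequences and their reverse complements, each omitting the 2 nt beside the genomic segment. Both strands of your product hybridize, so a single pair would reach only half the flanks. Although the four can anneal to one another, expect a brighter paint than with two.

Denature about 1 µL of a 10 µM premix with 1 µL of probe in 20 µL of hybridization mix, and hybridize overnight at 37°C. Evidence across species is limited, so compare two against four on that arm at equal exposure.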